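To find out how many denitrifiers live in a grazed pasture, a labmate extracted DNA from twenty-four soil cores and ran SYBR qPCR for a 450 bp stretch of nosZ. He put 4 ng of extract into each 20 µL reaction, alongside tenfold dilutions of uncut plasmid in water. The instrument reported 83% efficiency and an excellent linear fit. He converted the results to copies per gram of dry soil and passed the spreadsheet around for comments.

The weak point is the assumption that plasmid and soil wells amplify alike. His soil wells contain 0.2 ng/µL of DNA, whereas most standards contain a tiny fraction of that. At this amplicon length, DNA-poor wells can gain less per cycle, so the soil values could be severalfold too high. The reported 83% comes from the spacing between dilutions and can conceal this.

I would start with the existing run. Export the fluorescence with baseline subtraction off, normalized to ROX where applicable. Have LinRegPCR estimate the baselines, then fit log10 fluorescence against cycle for four to six exponential cycles per well. Convert each slope using efficiency (%) = 100 × (10^slope − 1). Lower values in the standards point to a mismatch.

The change that matters most is adding carrier DNA to the common master mix. Salmon sperm DNA or pUC19 will serve, provided the primers have no sites in it. Each reaction takes 10 µL of 2x mix, optimized primers (usually 0.2–0.4 µM each), 1 µL of 1 ng/µL carrier, template and water to 20 µL. Blanks get the same mix. Supplementing only the standard diluent would leave weak extracts mismatched, and BSA should not be assumed to substitute. He should also linearize the plasmid, since circular standards may add their own bias.

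That recipe gives 0.05 ng/µL. Because the evidence comes from a single laboratory and some mixes show no benefit, he should first test 0, 0.025, 0.05 and 0.1 ng/µL with high and low standards and several soils. Keep the lowest dose giving matched efficiencies within 70–110%. Higher doses can produce misleading values above 100%.

Finally, check that estimates stay steady across a tenfold range of thresholds, that blanks are negative and that melt peaks have not changed. Test inhibition separately, and include known genomic DNA at two widely separated concentrations if available.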